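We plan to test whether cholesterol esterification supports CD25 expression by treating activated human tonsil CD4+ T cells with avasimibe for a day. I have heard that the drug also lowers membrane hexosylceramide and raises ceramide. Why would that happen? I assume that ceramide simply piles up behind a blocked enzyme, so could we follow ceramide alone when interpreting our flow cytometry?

Start with the reaction. Glucosylceramide synthase (GCS) converts ceramide to glucosylceramide, the main hexosylceramide of T cells. Avasimibe suppresses GCS in activated primary human CD4+ T cells, and plasma membrane hexosylceramide therefore falls sharply. Ceramide does rise, but the reason is unsettled. It could be leftover substrate or a separate action of the drug, because GCS loss does not always raise it. Ceramide alone is thus a poor guide, and you need both lipids.

Each measured amount equals the true amount multiplied by the fraction of membrane recovered. That fraction cancels in hexosylceramide/ceramide, so calculate this ratio, divide by its matched vehicle value, and examine the individual lipids as well.

Since the drug affects two enzymes, explaining CD25 requires perturbing each separately. Beside vehicle and avasimibe, run pactimibe at a non-toxic dose giving the same ester loss, and eliglustat, which has the selectivity for GCS that PDMP lacks. Favour SOAT if CD25 responds similarly only to pactimibe, with sphingolipids unmoved. Favour GCS if it responds only to eliglustat, and keep both pathways in your model if it responds to each.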